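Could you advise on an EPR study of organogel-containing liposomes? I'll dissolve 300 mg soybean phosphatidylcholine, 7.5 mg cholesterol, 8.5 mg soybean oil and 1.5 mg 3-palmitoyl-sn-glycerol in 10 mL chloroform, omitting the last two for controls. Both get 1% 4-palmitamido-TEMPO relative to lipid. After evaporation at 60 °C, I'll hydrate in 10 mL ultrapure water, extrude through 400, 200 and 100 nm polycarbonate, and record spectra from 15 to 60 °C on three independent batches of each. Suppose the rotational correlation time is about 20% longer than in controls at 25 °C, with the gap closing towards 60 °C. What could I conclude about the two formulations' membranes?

Your probe is anchored by its palmitoyl chain, with the nitroxide near the headgroups, so its correlation time mainly reports how freely it moves at the membrane interface.

One consideration is whether the label changes the vesicles themselves. At about one probe per hundred lipids, an uncharged amphiphile should do little to surface charge, and extrusion largely sets the size. Both formulations also carry the same loading. Even a modest size difference would not explain your result, because a 100 nm vesicle tumbles in roughly a hundred microseconds, while the nitroxide reorients in nanoseconds.

The other question is what the additives become. By rough calculation, the oil is 2 mol% of the lipid and the monopalmitin 1 mol%, amounts that can largely dissolve in a phosphatidylcholine bilayer. Any separate oily phase should be too small to capture much of this probe, so the signal should still come predominantly from membranes. A second spectral component would be the sign to reconsider. Equally, dissolved additives can alter packing without forming a gel.

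You could conclude that the oil and monopalmitin formulation has a modestly less fluid environment near the membrane surface at 25 °C, with probe rotation more restricted than in controls, and that the two membranes become similar by this measure on warming. That fits additive-induced packing that loosens with temperature. It is compatible with an organogel softening, although establishing that a gel exists would take separate evidence, such as calorimetry, and describing the bilayer core would take a deeper probe, such as 16-doxyl stearate. Neither is needed for the comparison of interfacial mobility you have planned.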